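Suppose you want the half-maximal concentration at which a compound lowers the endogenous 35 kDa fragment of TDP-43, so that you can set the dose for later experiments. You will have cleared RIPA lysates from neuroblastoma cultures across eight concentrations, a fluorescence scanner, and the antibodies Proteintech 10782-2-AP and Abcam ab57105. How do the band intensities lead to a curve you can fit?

A band's signal is roughly S = kA + B, where A is protein amount, B is background, and k is the response for that protein species, antibody and protocol. Full-length protein is plentiful, so its brightness does not show that the fragment's kA exceeds the noise. If it does not, every dose looks alike.

You therefore need an adequate k at 35 kDa. In SH-SY5Y lysates, ab57105 gives a faint fragment band that 10782-2-AP does not reliably give. Evidence is limited and labs' results differ, so test both on duplicate vehicle, treated and TDP-43 knockdown lanes, viewed overexposed. Require a band that falls with knockdown and stays measurable through the expected drop.

Next, subtract local B from unsaturated raw data, checking for 43 kDa spillover. Dividing by the loading control and then by the vehicle value cancels loading and k, leaving the fraction remaining. Report fragment/full-length too.

Fit the curve using an antibody that passes. If neither does, fit nothing and call the fragment undetected rather than absent.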